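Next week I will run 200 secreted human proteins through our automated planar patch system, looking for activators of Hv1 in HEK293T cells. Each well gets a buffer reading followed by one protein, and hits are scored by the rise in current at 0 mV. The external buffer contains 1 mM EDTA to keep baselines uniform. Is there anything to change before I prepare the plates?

Take the EDTA out of the screening buffer. By itself it lowers the activation midpoint by around 40 mV, so real activators may add nothing and score as blanks. First run a pH-matched pilot plate with buffer, 500 µM albumin, 1 mM EDTA, and albumin plus EDTA to measure the masking. Then screen without chelator. Keep hits even if they vanish in EDTA, because direct activators and zinc scavengers can both do that. Sort them afterward using the weakly zinc-binding H140A channel and a binding measurement such as FRET.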